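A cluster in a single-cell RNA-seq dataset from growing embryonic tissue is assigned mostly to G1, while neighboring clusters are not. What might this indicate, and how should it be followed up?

Most likely these cells have slowed or left the cycle as they differentiate, while their neighbors are proliferating progenitors. In Seurat and Scanpy, G1 is simply the label for cells with negative S and G2/M scores, so it also covers quiescent and postmitotic cells.

I would check these explanations in order:

- Differentiation should give low Mki67, Top2a and Mcm genes, with higher lineage markers and often Cdkn1c. Look for a gradient connecting the cluster to neighboring progenitors.
- Poor capture can produce G1 calls through dropout. Compare UMIs, detected genes and mitochondrial fraction. If quality is low and specific markers are absent, filter and recluster.
- Slow cycling or quiescence is plausible if progenitor markers persist without differentiation genes. Some signaling centers, such as the enamel knot, also stop dividing.
- Relative scoring can mislabel cycling cells in highly proliferative tissue. Seurat's defaults can even call most of a pure S-phase sample of mouse embryonic stem cells G1, possibly because the markers come from human tumors. Whether this extends to mixed tissue is uncertain. If proliferation genes remain clearly expressed, trust those over the label, and rescore with markers validated in your cell type if available.

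The quickest check is a dot plot of these markers beside the QC metrics, split by embryo to confirm that the cluster replicates. Use expression without cell-cycle regression.

To confirm it in tissue, combine a cluster marker with Ki67 staining and an EdU pulse, typically one to two hours in mouse. If labeling is low, extend it: slow cyclers gradually accumulate EdU, whereas cells that had already exited stay negative.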